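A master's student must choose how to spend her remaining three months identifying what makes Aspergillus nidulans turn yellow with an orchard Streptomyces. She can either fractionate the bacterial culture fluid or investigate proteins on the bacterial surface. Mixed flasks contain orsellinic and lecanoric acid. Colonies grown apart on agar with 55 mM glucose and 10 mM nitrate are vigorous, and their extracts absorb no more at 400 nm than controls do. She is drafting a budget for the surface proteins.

**1. Do her plates justify that choice?**

They do not. Her choice assumes that a diffusing signal would have shown up. That medium, although minimal, produces dense mycelium in which induction is hard to see, perhaps because the inducer is shared among too many cells. An underdosed fungus can look like one that needs contact, so she could spend three months on the wrong material.

**2. What experiment should come before the budget?**

She should make the fungus grow thinly by leaving carbon and nitrogen sources out of the bulk agar. Its salts are 0.52 g KCl, 0.815 g KH₂PO₄ and 1.045 g K₂HPO₄ per litre.

She cuts two 15 mm wells, varying their separation between plates. The fungal well gets minimal agar with 1% glucose, 10 mM nitrate and any supplements, followed by 1 µL of spores at 5 × 10⁶/mL. The bacterial well gets M79 agar and 1 µL of spores at 5 × 10⁸/mL.

After roughly a week at 30°C, she looks for yellow that precedes contact and appears only on the side facing the bacterium. Fungus-only plates reveal whether hunger alone causes colour. The layout's advantage rests on one pairing and could partly reflect direct nutrient effects, so she should keep her original medium as a comparison.

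**3. Which results would justify fractionating the fluid?**

She needs colour that persists when hidden contact is impossible. She can replace the bacterium with 10 µL of sterile-filtered, seven-day supernatant on a small plate, expecting a paler response. She should also extract a grid of 1 cm squares spanning both colonies, each in 3 mL of acetonitrile, acetic acid and water (79:1:20), and check that absorbance at 400 nm tracks the two acids by LC-MS. If both checks succeed, fractionation is justified. If colour is faint, she should thin the fungus further before abandoning that route.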